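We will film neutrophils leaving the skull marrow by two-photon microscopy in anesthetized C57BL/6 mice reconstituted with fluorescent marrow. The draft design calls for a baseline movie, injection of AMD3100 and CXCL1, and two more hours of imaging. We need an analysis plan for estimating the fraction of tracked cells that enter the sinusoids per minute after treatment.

We will give AMD3100 (5 mg/kg, intraperitoneal) 20 minutes ahead of CXCL1 (40 µg/kg, intravenous). Exit rates require a living circulation, and concurrent injection swiftly kills even wild-type chimeras, while separated doses produce no evident ill effects.

As outcomes are inconsistent among laboratories, a few mice will first undergo this schedule under our anesthetic, with continuous monitoring and approved humane endpoints. If they remain stable, we will film the cohort and calculate exits per tracked cell per minute separately for baseline, AMD3100 alone and the period after CXCL1.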